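An eye specialist would assume that a gap seen in several scan planes is a real detachment. But I read that conventional optical coherence tomography detects just one polarization of light. Collagen alters polarization, so intact tissue can look dark in every view.

My other reading was on Western blots, where antibodies from different suppliers can pick out the same wrong protein band. They probably recognise overlapping regions and share a cross-reaction. Both sets of confirmations repeat the weakness of the first observation. Now for my own job.

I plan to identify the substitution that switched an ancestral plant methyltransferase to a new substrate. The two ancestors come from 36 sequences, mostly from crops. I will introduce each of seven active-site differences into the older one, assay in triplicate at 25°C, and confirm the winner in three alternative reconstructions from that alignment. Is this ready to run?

All my confirmations descend from one input, so an error there would pass through them unanimously. My alternative ancestors are the extra scan planes, and the crop-heavy alignment is the shared blind spot. If those crops' lineages acquired a residue independently, I could date it too early and credit it with a switch that preceded it. Unlike a blot, this can't be settled with a better bench control, because a potent residue works whenever it arose.

So the plan isn't ready. It can show sufficiency, but historical cause also needs the right branch. I'll collect wild relatives' transcriptomes, including early offshoots of each lineage, add close outgroups, and rebuild the tree and ancestors. Then I'll list the differences afresh, check each site's posterior probabilities at both nodes, count its origins, and test the revised candidates in the revised older ancestor.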